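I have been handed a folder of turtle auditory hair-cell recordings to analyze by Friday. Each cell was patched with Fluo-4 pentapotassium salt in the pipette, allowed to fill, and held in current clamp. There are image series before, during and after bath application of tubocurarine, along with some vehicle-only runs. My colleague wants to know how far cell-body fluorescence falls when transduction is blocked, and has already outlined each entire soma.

A hasty reanalysis would write off the top half of every cell as unresponsive dye and discard good signal. That worry belongs to AM-ester loading. The ester crosses membranes, and it appears to collect in the mitochondria and vesicles under the cuticular plate, which then stay bright during transduction block. With Fluo-4 AM, I would keep my boxes in the lower half of the soma.

These cells received the charged salt through a pipette. It does not readily cross organelle membranes, so that route to trapping is absent, and I can keep my colleague's outlines.

I will confirm that the outlines omit the pipette and bundle, that no pixels are saturated, and that filling had leveled off before the baseline. Then I will subtract background and divide each soma's mean intensity during block by its own baseline. The vehicle runs will show drift, and the washout will show whether the change reverses. I will report whole-soma ratios beside the recorded membrane potentials, since hyperpolarization probably contributes to any fall.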